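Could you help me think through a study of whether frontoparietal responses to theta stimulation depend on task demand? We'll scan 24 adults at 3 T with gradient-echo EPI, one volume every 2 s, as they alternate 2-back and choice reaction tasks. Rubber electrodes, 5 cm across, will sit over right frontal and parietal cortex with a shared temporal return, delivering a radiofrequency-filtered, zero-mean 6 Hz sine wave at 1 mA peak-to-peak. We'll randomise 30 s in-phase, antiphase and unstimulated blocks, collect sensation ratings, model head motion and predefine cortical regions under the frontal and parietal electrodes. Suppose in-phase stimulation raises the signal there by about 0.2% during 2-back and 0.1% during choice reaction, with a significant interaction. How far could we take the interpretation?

Let's first ask whether the current could write itself into the images. At 0.5 mA peak, a lead 2 cm away produces roughly 5 nT, or 0.2 Hz, shifting the image by about a hundredth of a voxel. At sharp tissue edges, that could change intensity by roughly 0.1%. We can't rely on the zero mean either: exactly 12 cycles fit into each volume, so each slice keeps meeting the same phase. Averaging across slices should cancel much of this, but perhaps not all.

Now we compare tasks. The current is identical, so with matched starting phases and head position, the artefact subtracts out. Even a 0.1% artefact scaling with a 1% task response gives only 0.001%, a hundredth of our interaction.

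Scalp sensation could also compete for attention more during 2-back. Matched ratings and a weaker antiphase interaction would make that unlikely.

We can therefore reasonably conclude that the regional BOLD response to stimulation depends on task, consistent with a demand effect. The individual 0.2% and 0.1% values are less secure than their difference. Phase specificity needs the direct antiphase comparison, remembering that the shared return carries different currents in the two conditions. BOLD alone won't establish theta entrainment.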